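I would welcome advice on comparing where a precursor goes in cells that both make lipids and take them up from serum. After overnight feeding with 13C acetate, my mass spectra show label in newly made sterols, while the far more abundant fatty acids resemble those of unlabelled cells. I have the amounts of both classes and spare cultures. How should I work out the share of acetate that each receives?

Measure the amount incorporated before assigning shares. A large, partly scavenged pool can receive as much acetate as a small one while its enrichment remains lost in natural 13C.

Divide independently estimated tracer carbon by pool carbon. If the result is near your controls' scatter, feed the spare cultures [1-14C]acetate. Transesterify their lipids, separate the classes by TLC, and divide each band's dpm by the medium's dpm per nmol of total acetate. Compare those amounts per cell per hour, and treat the flat 13C reading only as an upper limit.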